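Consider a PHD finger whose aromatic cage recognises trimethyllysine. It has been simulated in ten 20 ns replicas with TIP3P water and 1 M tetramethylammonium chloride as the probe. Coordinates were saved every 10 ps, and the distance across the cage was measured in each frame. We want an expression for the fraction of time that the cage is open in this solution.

Frames sample the cage at the free probe concentration, which equals the total minus whatever is held in clusters. Aromatic probes near 1 M can π-stack even when charged, and then need repulsive dummies at their ring centres. Tetramethylammonium has no ring, so nothing is lost to π-stacking and the ordinary trajectories serve.

Discard the mixing period. Each of the N remaining frames represents an equal time Δt. If n are open by cross-cage distance, confirmed by volume and inspection, the fraction is f = nΔt/(NΔt) = n/N. Estimate its uncertainty from the spread between replicas.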